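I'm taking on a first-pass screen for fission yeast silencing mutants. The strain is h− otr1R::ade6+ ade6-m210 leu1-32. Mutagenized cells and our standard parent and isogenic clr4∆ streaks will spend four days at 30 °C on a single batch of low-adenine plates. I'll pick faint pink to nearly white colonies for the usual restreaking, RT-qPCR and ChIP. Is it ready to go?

Adenine differences between batches could shift the colors, but I'm using only one batch.

I do notice that I'm picking from the far end of a visual scale. That fails when the background leaves a true null partway along it. With ade6-DN/N, clr4∆ can be distinctly pink, for no known reason, so the matching pinks are the ones to take. Picking whites there can favor chaperone mutants, transcription mutants or cells unable to make pigment.

My strain has ade6-m210, though, where canonical silencing mutants are faint pink to nearly white. My picking range already covers them. Reported shades are mixed, and a glance at the clr4∆ streak already in the plan will check mine. Other classes may come along, as in any color enrichment, and the routine follow-up will sort them. I'll run the screen as written.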